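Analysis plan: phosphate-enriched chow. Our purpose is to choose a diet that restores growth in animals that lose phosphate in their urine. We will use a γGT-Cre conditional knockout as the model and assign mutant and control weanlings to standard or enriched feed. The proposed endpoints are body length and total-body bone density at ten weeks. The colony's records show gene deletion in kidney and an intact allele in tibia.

Before fixing the endpoints, we will establish whether they reflect something feed could correct. The tibial record cannot settle this, because γGT-Cre can delete in the spine while sparing long bones. Extra phosphate will not separate congenitally fused vertebrae, so an effective diet could appear to fail.

We will first assay excision in separate spine, tibia and kidney samples from several mutants, including any with bent tails. All enrolled animals will have tail scores from birth and baseline spinal radiographs. Malformation frequencies will be tabulated by genotype and diet.

If the spine shows excision or malformations, tibial length and density will become the primary endpoints, provided tibia remains negative. For each, rescue will be estimated as the mutant-control gap on standard feed minus that gap on enriched feed, and interpreted alongside phosphate and parathyroid hormone. Body length and total-body density will be labeled potentially confounded.

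Little is known about how spinal excision affects different floxed genes, so we assume no malformation rate. Any persistent trunk shortening will be checked with adult-induced renal deletion before we assign it a cause.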